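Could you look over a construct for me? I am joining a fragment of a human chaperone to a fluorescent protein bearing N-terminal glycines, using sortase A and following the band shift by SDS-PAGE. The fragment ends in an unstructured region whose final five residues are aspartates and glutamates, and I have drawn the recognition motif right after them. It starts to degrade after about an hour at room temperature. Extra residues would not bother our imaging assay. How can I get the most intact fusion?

Put a ten-residue glycine-serine spacer before the motif. An adjacent acidic run can leave ligation slow and unfinished even in an unstructured region. One glycine can restore good conversion, but takes hours, which your fragment cannot spare. The longer spacer may finish in about half an hour with heptamutant enzyme and abundant partner. That estimate rests on little evidence, and a protein partner at modest excess may be slower. Run a small room-temperature reaction at your real concentrations, take early gel samples, and stop once the fusion band stops growing.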